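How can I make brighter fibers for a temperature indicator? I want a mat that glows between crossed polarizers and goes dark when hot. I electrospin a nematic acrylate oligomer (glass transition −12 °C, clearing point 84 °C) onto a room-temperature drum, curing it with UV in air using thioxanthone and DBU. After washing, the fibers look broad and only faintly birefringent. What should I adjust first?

Your glass transition is below room temperature, so the fibers keep flowing and losing alignment until they crosslink. Cooling sounds helpful, but it also slows curing. Instead, warm the drum surface to about 50 °C with an infrared lamp, staying below the uncured clearing point. Faster gelation apparently outweighs faster relaxation, which can give sharper, more birefringent fibers. The evidence is qualitative and narrow, so spin one heated and one unheated mat. Wash both in dichloromethane, then compare shape by electron microscopy and alignment by polarized microscopy.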